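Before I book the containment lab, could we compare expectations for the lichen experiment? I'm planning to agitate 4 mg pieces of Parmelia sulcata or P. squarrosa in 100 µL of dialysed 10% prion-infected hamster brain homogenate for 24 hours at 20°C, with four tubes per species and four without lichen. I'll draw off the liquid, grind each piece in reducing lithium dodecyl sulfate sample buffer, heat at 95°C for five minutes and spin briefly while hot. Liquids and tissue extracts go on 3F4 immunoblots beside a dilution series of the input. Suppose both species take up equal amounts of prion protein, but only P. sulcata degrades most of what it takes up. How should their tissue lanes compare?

Let's write each tissue signal as uptake, multiplied by the fraction surviving, multiplied by the fraction we recover and detect. We have set uptake equal, so the lanes report survival as long as recovery is similar between species.

Could the fungal walls hold on to prion protein, making trapped material look degraded? Chitin and other wall polymers may well adsorb it during incubation. But we then grind the tissue and heat it to 95°C in reducing dodecyl sulfate, which unfolds the protein and disrupts that kind of noncovalent binding, and spinning hot limits readsorption. We are also comparing equal masses of closely related lichens with similar walls. To erase a fivefold difference in survival, for example, P. squarrosa would have to release its protein five times less efficiently. Nothing here suggests such a gap, so modest retention should largely cancel.

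What else differs? The species may release somewhat different pigments and carry over different amounts of liquid. Small compounds should mostly separate from the protein on the gel, and a 4 mg piece holds roughly several microlitres of the original 100. That could leave some residual signal in both lanes, but with consistent draining it should not reverse their order.

Recovery losses do not cancel against the input dilution series, which never met any tissue. We can use that series to check linearity and compare signals, but we shouldn't count everything missing from the input as degraded.

We should therefore see clear prion protein bands from P. squarrosa tissue and much weaker ones from P. sulcata. If P. sulcata destroys 80% of what it takes up, its lane should be roughly a fifth as intense, possibly with smaller fragments that retain the 3F4 epitope. The two liquids should be similarly depleted relative to the lichen-free tubes, provided degradation stays within the tissue.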